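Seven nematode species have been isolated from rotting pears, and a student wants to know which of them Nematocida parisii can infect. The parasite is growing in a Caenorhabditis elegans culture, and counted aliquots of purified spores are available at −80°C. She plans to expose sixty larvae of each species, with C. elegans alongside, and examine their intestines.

Suppose an animal's chance of infection is 1 − exp(−qs), where q is the inoculum's potency and s is host susceptibility. When s is large, infection remains almost certain even if storage lowers q. When s is small, that same decline can leave all sixty larvae uninfected. A passing C. elegans control therefore cannot validate a negative from frozen aliquots.

She should purify spores from the live culture and plate them that day, unfrozen, at equal doses on every species. Evidence for storage loss is sparse, but retesting that preparation after freezing would check it.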